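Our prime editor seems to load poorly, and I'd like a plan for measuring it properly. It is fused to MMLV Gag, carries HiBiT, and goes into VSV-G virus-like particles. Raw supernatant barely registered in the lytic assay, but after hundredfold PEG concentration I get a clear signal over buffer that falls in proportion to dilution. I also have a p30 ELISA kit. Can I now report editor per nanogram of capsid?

You first need to know what the same amount of tag-free particles reads. MMLV/VSV-G particles can generate their own lytic signal, which also rises on concentration and falls on dilution. With a scarce editor it could account for everything you see, while buffer and untransfected medium stay dark.

Run three independent productions with HiBiT removed from the editor, in parallel with the tagged version and through the same PEG step. Determine p30 for all of them. Plate each at full strength, one tenth and one hundredth, together with standards and buffer.

Take buffer off every value and keep the linear readings. Multiply the untagged signal by the ratio of tagged to untagged p30 input, then subtract that from the tagged signal. If the remainder is larger than three standard deviations among the untagged productions at that input, convert it with the standard curve and divide by nanograms of p30. If it is smaller, state that the editor was undetected above particle background. Back up a narrow pass by blotting for the editor.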